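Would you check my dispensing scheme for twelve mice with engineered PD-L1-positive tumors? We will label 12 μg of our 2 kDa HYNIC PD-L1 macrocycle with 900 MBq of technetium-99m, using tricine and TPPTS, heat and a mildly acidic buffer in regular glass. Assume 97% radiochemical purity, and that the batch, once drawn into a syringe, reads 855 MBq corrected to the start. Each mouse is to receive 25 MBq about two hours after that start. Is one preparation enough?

Budget from the activity in the syringe, and you have plenty. Multiplying 855 MBq by 0.97 for purity and by 0.79 for two hours of decay leaves about 655 MBq of tracer. Twelve mice need 300 MBq, so there is ample room for dead volume and delays.

Plans like this go wrong when they rest on labeling yield alone. With around 5 μg of peptide, regular glass can hold on to over four fifths of the activity while the liquid looks excellent by chromatography. Your assumed reading, however, is for material already out of the vial. It amounts to 855/900, or 95% recovery, which leaves no reason to buy silanized vials or raise the peptide mass.

Your 12 μg is 6 nmol, giving 150 GBq/μmol at the start and about 120 at injection. Both lie in the 100–300 GBq/μmol range where this tracer's tumor uptake peaks in such mice.

Make one batch in your regular glass, leave the unlabeled peptide in, and assay each dose as you normally would.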